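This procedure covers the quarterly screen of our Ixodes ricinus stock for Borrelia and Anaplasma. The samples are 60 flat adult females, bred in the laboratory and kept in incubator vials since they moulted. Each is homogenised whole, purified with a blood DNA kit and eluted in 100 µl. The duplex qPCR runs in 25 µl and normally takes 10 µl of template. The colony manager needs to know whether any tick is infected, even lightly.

1. Confirm the source on the vial label. Ticks pulled off animals, even flat ones, can give extracts in which a target fails completely. Those call for about 2 µl and a count of spike failures across dozens of extracts. These females are laboratory-bred and have not been on a host since moulting, so that concern does not apply.

2. Load the usual 10 µl, in duplicate. Unfed colony ticks amplify normally at this volume, and reducing it would sacrifice sensitivity. With 20 copies in the eluate, two 10 µl wells detect at best about 98% of infections, against 55% for two 2 µl wells.

3. Include the routine extraction blank, no-template control and positive controls, which reveal contamination and reagent faults. Make up one positive control in colony extract, because labs differ in their experience of inhibition and this is a simple check on your own reagents.

4. If the controls pass, report the results as read. The negatives need no repeat at a smaller volume.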